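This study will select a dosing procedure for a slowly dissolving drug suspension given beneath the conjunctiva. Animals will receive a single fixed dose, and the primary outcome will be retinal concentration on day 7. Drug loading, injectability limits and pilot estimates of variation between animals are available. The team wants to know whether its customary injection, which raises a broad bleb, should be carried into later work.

The primary comparison will be the customary volume against the smallest reproducible volume. We expect the smaller to deliver several times more drug. Although a broad bleb contacts more sclera, it may lose more drug through conjunctival blood vessels and lymphatics.

1. Minimum volume will be calculated as dose/(drug loading fraction × maximum injectable solids concentration). Needle output will be assayed at both volumes to detect losses from settling and dead space.

2. Animals will be randomized to groups receiving identical drug and excipient masses, with only saline varied. Depots will be placed posteriorly, since anterior placement suits corneal targets. Any reflux will be recorded.

3. For volumes 20- to 100-fold apart, the planning assumption will be a 3- to 20-fold difference. Animals per group will be approximately 1 + 16(s/ln R)², for 80% power at two-sided 5% significance. Here s is the pilot standard deviation of natural-log concentrations and R is the fold difference. Assuming s = 0.9 and R = 3 gives 12.

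4. The quantification limit will be set for the large-volume group, allowing for lower levels in larger eyes. Active metabolites will also be measured. If the drug binds melanin, pigmented animals will be used and the retina separated from the choroid and pigment epithelium, where levels can be tenfold higher.

5. Log concentrations will be compared with the animal as the unit, and reported as a geometric mean ratio with its 95% confidence interval.

6. Additional early and late collections will include drug remaining at the injection site. An immediate deficit will suggest reflux or underdosing, whereas a steeper decline will suggest faster clearance.

The expected advantage rests on sparse evidence, with no confirmed mechanism, scaling law or optimal volume. Conclusions will not be extended to solutions, early peaks, polymer-controlled release or other routes.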